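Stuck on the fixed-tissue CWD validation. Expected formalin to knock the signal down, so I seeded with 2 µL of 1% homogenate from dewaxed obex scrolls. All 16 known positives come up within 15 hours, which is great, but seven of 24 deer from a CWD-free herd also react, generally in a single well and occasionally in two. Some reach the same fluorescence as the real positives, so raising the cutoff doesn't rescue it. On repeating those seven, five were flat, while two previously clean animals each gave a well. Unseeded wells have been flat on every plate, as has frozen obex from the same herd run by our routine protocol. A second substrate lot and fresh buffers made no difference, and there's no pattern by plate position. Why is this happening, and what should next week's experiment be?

My best bet is that too much fixed-tissue material is triggering spontaneous conversion. A 1% homogenate is 10⁻² tissue, where dewaxed brain amplifies well but negatives can react too, usually in single wells. Your reactions wander between animals and appear only with embedded tissue. Once started, spontaneous fibrils can reach full fluorescence, so raising the cutoff won't help.

The other serious possibility is trace carryover from the microtome, processor or dewaxing, since seed near the detection limit also gives scattered wells. Your unseeded and frozen controls bypass those steps. Not every lab sees negatives react at 1%, so exclude this first, as needless dilution can lose weak positives.

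Next week, recut with decontaminated tools, negatives first, trimming each block with a new blade and sampling with another, and dewax in separate solvents. Run all 24 negatives and three positives, including your weakest, in quadruplicate at 1%, 0.1% and 0.01%, diluted in PBS with 0.1% SDS and N-2, taking the positives on to 10⁻⁸. Include the original reactive homogenates at 1%. Also test, at 1%, frozen negative obex newly fixed, embedded and cut on equipment that has never seen CWD, with and without extra xylene and ethanol washes. Add blank wax cut after a positive block and extracted as usual.

If only the original homogenates or the blanks react, suspect carryover, and clean cutting may be enough. If the cleanly processed tissue reacts, it's the matrix, so adopt the washing and single dilution that best silence negatives while retaining positives. I'd expect about 0.01% (10⁻⁴, or 1:100 of your current homogenate), though deer obex needs its own titration and early infections may need more tissue.

Set the threshold from the negatives at that dilution, and require two of four wells. If only one rises, run four more and judge all eight, and recut suspect samples, since carryover can recur on repeats. Should occasional wells persist, set a time cutoff, perhaps 20 to 24 hours if they come late and diluted positives still beat it, or require three of four wells. Validate the final rule on new animals, including weak positives.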